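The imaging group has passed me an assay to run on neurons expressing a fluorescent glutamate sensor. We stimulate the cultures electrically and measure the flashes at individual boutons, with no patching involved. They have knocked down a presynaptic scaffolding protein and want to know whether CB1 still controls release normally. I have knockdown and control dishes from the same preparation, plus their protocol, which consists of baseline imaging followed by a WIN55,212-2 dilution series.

I should add 2-AG and THC before calling the receptor normal. Reading release with a camera doesn't change the pharmacology. WIN probably needs so few working receptors that its whole curve can stay put while responses to the neuron's own cannabinoid collapse. THC, being a partial agonist, has much less margin.

I'll deliver stimuli at 0.1 Hz for all three drugs. Trains would give brighter signals, but rapid stimulation weakens partial agonist inhibition. My starting ranges will be 0.01–1 µM for THC and 0.1–10 µM for 2-AG, widening the latter until both groups level off. From the evoked fluorescence peaks, I'll compute 100 × (1 − drug amplitude/baseline amplitude) and fit logistic curves for EC50 and maximum.

Poorer responses to both added agonists would mean that the knockdown impairs CB1 signaling, however normal WIN looks. They wouldn't tell me that receptors have disappeared.

The evidence behind this is thin, and labs disagree. I'll first check that the sensor resolves THC inhibition in controls, then see whether any deficit repeats in a second preparation.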